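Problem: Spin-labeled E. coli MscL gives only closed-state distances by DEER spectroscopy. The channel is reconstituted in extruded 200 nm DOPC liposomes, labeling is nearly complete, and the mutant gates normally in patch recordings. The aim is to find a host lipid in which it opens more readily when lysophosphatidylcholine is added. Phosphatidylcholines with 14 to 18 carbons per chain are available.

Most people would try shorter chains first, and that is correct here. MscL flattens as it opens, so a thinner membrane makes opening easier. This reasoning can fail in nanodiscs, where long, saturated DSPC can favor expansion, possibly because too few lipids must cover an area fixed by the scaffold protein. These samples are liposomes, which have no scaffold. Reconstitute in a fluid phosphatidylcholine with monounsaturated 14- or 16-carbon chains, then titrate lysophosphatidylcholine alongside the DOPC sample and follow the distances. Do not expect thinning alone to open the channel fully.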